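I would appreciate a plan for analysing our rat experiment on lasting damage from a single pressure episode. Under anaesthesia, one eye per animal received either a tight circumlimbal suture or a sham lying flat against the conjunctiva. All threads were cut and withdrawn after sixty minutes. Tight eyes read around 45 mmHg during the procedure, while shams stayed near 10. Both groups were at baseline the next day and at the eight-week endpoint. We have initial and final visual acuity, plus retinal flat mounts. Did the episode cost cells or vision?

You can use your shams as they are and run a standard comparison between groups.

A flat sham becomes a concern when it is left on the eye. Over three to five weeks it can produce sustained hypertension, which is why retained shams need visible slack and weekly pressure checks. Although your follow-up lasted eight weeks, every thread came out after an hour. No loop remained to tighten, so there is no reason to repeat the surgery with looser controls.

1. Summarise pressure in each group during the procedure, on the following day and at the endpoint. Show individual animals so that readers can see both the exposure and the recovery.

2. Apply whatever exclusions your protocol specified for surgical complications, treating both groups alike. Give the number and reasons.

3. Code the flat mounts so that the counter does not know the treatment. Sample the same number of fields at matched distances from the optic disc in each quadrant.

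4. Average those fields into one ganglion cell density per rat. The animal is your experimental unit, and treating fields as independent would overstate precision.

5. Plot the densities and compare the groups with Welch's t test, provided there is no severe skew or extreme outlier. Report the difference with its 95% confidence interval. Calculate percentage loss as 100 × (1 − tight-group mean / sham mean).

6. Model final acuity with treatment group and initial acuity as predictors. The group term estimates the functional effect beyond the anaesthesia, conjunctival handling and ageing that both groups shared.

7. Interpret any deficit as the lasting consequence of one hour of suture-induced pressure elevation. If the groups look similar, use the confidence intervals to say how large a loss remains compatible with your data.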